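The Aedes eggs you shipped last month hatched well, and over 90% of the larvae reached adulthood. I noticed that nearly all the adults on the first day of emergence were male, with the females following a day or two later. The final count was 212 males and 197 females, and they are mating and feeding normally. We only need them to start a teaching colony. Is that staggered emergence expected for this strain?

Yes, that is expected, and it is normal for Aedes generally. Males develop faster as larvae, pupate at a smaller size and typically emerge a day or two before females, a pattern called protandry. They need about that long to become ready to mate. Your 212 males and 197 females are consistent with an even sex ratio, and over 90% survival is very good, so you can start the colony without changing anything.

Keep the adults at about 26 to 28°C and 70 to 80% humidity, with 10% sucrose available. Two or three days after a blood meal, put in a cup of water lined with damp paper for egg laying. Keep the egg papers moist for about three days after collection so that the embryos can finish developing, then air dry them and store them in a closed container at insectary humidity. Hatch them within two or three months, and always hold back a few dated papers as insurance.

When setting up each generation, collect pupae across the whole pupation period, since taking only the earliest gives you a cage of mostly males. The pattern also makes a handy class exercise: students can sort pupae by size and day of pupation, predict their sex, and check against the bushy antennae of the adult males.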